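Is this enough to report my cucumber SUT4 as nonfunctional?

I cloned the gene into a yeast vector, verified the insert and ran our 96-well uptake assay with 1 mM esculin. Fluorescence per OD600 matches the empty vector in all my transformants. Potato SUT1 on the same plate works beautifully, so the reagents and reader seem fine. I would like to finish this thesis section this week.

No, because a healthy SUT4 can give precisely that result. The 1 mM recipe suits high-affinity carriers like your control. A low-affinity carrier sits mostly unoccupied at that concentration, and its uptake can be lost completely in the blank.

Rerun at 8 mM esculin in 25 mM citrate, pH 5, making sure it stays in solution. Use 200 µL per pellet and shake for 60 minutes at 30 °C. Spin down, wash twice, read at 367/454 nm and normalize to OD600. Your vector cells must get the same concentration, since extra dye can brighten them too.

If a signal appears, challenge it with 20 mM sucrose during uptake, using glucose and sorbitol in separate control wells. Sucrose should cut it noticeably more than either. Don't expect complete inhibition from a 2.5-fold excess.

These are working conditions for potato SUT4, with little replication and uneven results elsewhere, so add 1, 2 and 4 mM wells to see what suits cucumber. Should nothing separate, poor surface delivery or rejection of esculin remains possible, and radiolabelled sucrose is your next test.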